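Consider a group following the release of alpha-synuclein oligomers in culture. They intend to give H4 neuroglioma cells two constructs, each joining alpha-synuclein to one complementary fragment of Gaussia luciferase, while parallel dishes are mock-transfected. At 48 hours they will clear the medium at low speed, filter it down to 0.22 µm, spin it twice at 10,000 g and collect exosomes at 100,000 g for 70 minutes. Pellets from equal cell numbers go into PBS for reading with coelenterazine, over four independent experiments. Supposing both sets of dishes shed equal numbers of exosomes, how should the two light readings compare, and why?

We expect far more light from the transfected cells' exosomes, with the mock pellet reading near background. When alpha-synuclein molecules associate, they bring the two luciferase fragments together, rebuilding an enzyme that oxidises coelenterazine and emits light. Some of these oligomers leave the cell in or on exosomes, which we collect at 100,000 g. Mock cells make no luciferase, so their equally numerous vesicles give only the faint glow of substrate oxidising spontaneously.

We might wonder whether the fragments affect sorting, but they carry no known exosome-targeting signal, and untagged alpha-synuclein is also released with exosomes. Any shift in loading would alter the size of the gap, leaving the transfected pellet clearly brighter.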